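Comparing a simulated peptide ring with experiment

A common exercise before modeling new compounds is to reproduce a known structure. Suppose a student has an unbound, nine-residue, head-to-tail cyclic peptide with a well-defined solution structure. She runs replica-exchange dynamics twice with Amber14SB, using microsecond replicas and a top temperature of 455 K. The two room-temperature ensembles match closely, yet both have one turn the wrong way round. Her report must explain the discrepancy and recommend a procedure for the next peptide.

Matching repeats do not establish equilibrium, because both face the same barriers. Ring closure can force adjacent ψ angles to flip together, and 455 K may be too cool to permit this often. Blaming the solvent is therefore premature.

First, plot the φ, ψ and ω angles of the faulty turn against time. Missing or one-way transitions mean that the populations are unequilibrated. Next, raise only the temperature ceiling until crossings recur. A fall in the cluster's 300 K population points to trapping. In further runs, change the sampler to simulated tempering and, separately, place Amber96 ψ parameters in Amber14SB. The model's equilibrium preferences are at fault only if the turn stays dominant despite reversible crossings. Until then, the report should call trapping likely but unconfirmed.

For the next peptide, run both force fields with both samplers in generalized Born solvent. Combine equal numbers of 300 K frames and take the largest cluster's centroid. Spurious conformations tend to vary between protocols, whereas the native one reappears. The pooled cluster sizes are not equilibrium probabilities.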